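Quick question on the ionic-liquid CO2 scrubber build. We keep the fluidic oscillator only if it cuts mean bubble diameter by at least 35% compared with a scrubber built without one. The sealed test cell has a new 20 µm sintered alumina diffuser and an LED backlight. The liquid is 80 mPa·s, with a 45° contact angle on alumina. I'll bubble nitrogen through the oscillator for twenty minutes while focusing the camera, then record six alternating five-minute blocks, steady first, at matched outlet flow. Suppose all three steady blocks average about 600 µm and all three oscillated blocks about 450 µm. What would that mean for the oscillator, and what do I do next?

Start with what the camera would compare. Going from 600 to 450 µm is a 25% reduction, measured on a diffuser that has already had twenty minutes of oscillation. Your rule concerns a diffuser that has never had any. If that one made bubbles of about 690 µm or more, the same 450 µm would pass, so a fairly small lasting effect matters.

Several things are unlikely to mislead you. Matching outlet flow accounts for gas vented by the oscillator, a camera scale error cancels in the ratio, and an LED should barely warm the liquid. Bubbles this size rise a millimeter or a few each second here, so leftovers should clear a small cell early in each block.

The diffuser's history is harder to dismiss. Steady gas opens only the easiest paths through wet alumina, whereas pressure pulses can clear additional ones. If those stay open, each carries less gas, which tends to make smaller bubbles in a viscous liquid. Your 45° contact angle means liquid should wick back into idle pores within seconds, even at 80 mPa·s. But a path still carrying gas need not refill, because keeping it open can take less pressure than opening it did.

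Would alternating reveal this? It would expose an effect that builds or fades between blocks, but one established during focusing could leave all three steady blocks agreeing perfectly. Even your first steady block comes after oscillation.

Those numbers would show a 25% benefit on a previously oscillated diffuser, which does not yet justify dropping the oscillator. Carryover is a real risk, though I cannot say it is large enough to reverse the verdict. Focus under steady flow and record a settled baseline on a never-oscillated diffuser, then run your sequence. Keep the oscillator only if it beats that baseline by at least 35%.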